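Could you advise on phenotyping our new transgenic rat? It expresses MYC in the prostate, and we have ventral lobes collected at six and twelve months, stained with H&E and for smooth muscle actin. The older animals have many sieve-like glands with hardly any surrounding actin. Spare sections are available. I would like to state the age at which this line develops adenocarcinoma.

Put keratin 5 or p63 on adjacent sections, with benign glands as positive controls. In MYC mice, cribriform glands often lose their muscle before invading, so actin alone could date cancer too early. Diagnose definite adenocarcinoma only where glands infiltrate stroma or fat and basal cells are entirely missing on two levels. Tally small stromal buds from cribriform glands separately as apparent microinvasion, even when their nuclei look milder than those of intraepithelial lesions. These rules come from descriptive mouse work, so first validate them by reading several rats with and without basal stains.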